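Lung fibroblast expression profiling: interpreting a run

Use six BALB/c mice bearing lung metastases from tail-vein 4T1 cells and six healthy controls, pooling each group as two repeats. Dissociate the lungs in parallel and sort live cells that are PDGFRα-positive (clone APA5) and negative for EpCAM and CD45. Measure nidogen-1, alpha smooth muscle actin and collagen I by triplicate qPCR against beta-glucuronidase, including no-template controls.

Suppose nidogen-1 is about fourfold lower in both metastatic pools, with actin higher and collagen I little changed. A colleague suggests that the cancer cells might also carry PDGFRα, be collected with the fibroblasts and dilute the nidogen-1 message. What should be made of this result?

Sorting on PDGFRα enriches lung fibroblasts, while the EpCAM and CD45 exclusions remove epithelial cells and leukocytes. The qPCR then reports each message relative to beta-glucuronidase across everything collected. Contaminating cells that supply the reference transcript but little nidogen-1 would lower the apparent level, in proportion to their share of that reference signal.

The colleague's suggestion therefore points in the right direction, and it would affect only the metastatic lungs. The question is whether it could be large enough. To produce a fourfold fall by dilution alone, cancer cells would have to contribute roughly three quarters of the beta-glucuronidase message in both pools, even if they made no nidogen-1 at all. They would also have to be both PDGFRα-positive and EpCAM-negative. 4T1 is a carcinoma line that largely retains EpCAM and is not expected to stain for PDGFRα as fibroblasts do. A few cells that have become more mesenchymal might pass both gates, but even a 10% share of the reference signal would lower nidogen-1 by only about 10%.

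Collagen I provides an internal check. Fibroblasts make far more of this message than carcinoma cells do, so heavy contamination should pull it down about fourfold as well. It has barely moved. Dilution could be hidden only if the fibroblasts had raised their collagen by almost exactly the compensating amount, on top of an already improbable sorting failure.

The reasonable reading is that PDGFRα-positive fibroblasts from metastatic lungs contain less nidogen-1 mRNA than those from healthy lungs. The higher smooth muscle actin fits a shift towards an activated, myofibroblast-like state, without a marked rise in collagen I message. With two biological pools per group, the fourfold figure is approximate, since the triplicates measure only technical precision, but the drop is large and appears in both repeats.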